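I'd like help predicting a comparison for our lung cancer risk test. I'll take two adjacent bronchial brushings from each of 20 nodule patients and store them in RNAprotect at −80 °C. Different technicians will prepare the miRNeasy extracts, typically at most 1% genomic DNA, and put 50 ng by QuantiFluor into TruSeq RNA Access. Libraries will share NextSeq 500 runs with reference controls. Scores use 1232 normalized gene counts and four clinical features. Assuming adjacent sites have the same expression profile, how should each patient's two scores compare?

RNA Access enriches libraries by hybridising to coding exons, so its probes could also capture genomic DNA fragments, and your technicians may carry over different amounts. The question is whether there is enough DNA to move the counts.

At 1%, a 50 ng input contains about 0.5 ng of DNA. Coding exons make up roughly 1–2% of the genome, leaving around 5–10 pg of target sequence. The same input holds very roughly 1–2 ng of mRNA. Even if DNA entered the library as efficiently as RNA, it would contribute around 1% or less of the captured material. In practice it should contribute less, because the fragmentation and strand-specific chemistry are designed for RNA. That thin background might add a few reads to nearly silent genes, but it would barely affect expressed ones, and only the difference between the two extracts would separate their scores. It is too small to matter here.

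Each patient's two scores should therefore agree closely. The expression profiles are the same by assumption, the four clinical inputs are identical, and normalization removes differences in sequencing depth. Shared runs also limit batch variation.

Across the 20 patients, expect pairs to lie near the identity line, with differences centred on zero and scatter similar to, or slightly above, that of your reference replicates because extraction adds some noise. Risk categories should match, except occasionally when a score sits very close to a threshold.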